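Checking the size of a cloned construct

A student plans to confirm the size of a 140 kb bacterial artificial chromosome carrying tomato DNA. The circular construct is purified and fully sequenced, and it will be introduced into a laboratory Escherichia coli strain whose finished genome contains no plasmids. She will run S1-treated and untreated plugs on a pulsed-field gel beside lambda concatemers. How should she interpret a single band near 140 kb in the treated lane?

She can read its size directly from the ladder. A band becomes ambiguous when a strain's plasmid content is unknown, since a circle opened by S1 may land on another plasmid of similar length. Here the host contributes no plasmids, and the one molecule introduced already has a known sequence and shape.

She should compare the band in the S1 lane with the markers on either side, as the opened construct runs as linear DNA. A band near 140 kb confirms that the clone carries a construct of the expected size.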